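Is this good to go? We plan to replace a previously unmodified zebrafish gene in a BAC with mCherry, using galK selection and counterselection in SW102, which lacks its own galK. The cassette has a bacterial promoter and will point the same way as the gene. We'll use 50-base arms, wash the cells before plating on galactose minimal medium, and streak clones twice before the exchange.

Best answer: Background growth from the host's galK is the familiar worry, and your strain removes it.

I'd look instead at your commitment to one direction for a placeholder. Having its own promoter and a short stay doesn't make an insert neutral, because the construct containing it must remain intact through every round of growth.

For you, that means selection and two streakings. With rpsL-kanamycin at human transthyretin, the gene's direction gives no stable BAC intermediate and the reverse does. The cause is unknown, and galK at your locus may behave differently. Still, a similar effect would leave you with no good clones and an apparently faulty selection.

I'd add the opposite orientation before starting. Order a second primer pair with the same arms and the galK-binding ends exchanged, and run both in parallel. Check both junctions by PCR, and compare digests before and after regrowth. Use whichever intermediate stays intact, and put mCherry in the gene's direction in either case.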